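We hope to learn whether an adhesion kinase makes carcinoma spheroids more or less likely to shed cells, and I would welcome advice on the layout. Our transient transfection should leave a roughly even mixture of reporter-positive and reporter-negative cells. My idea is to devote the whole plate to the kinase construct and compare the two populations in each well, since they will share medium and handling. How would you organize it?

Give part of the plate to reporter-only spheroids in their own wells, and do so for every transfection. Match them to the kinase spheroids in size and in the proportion of cells transfected.

Sharing a well doesn't guarantee that negative cells are unaffected. When SCC38 or SCC42B spheroids transiently express GFP-FAK in vitro, they begin shedding, and the cells that leave are mostly negative. Judged against those cells, the positives look firmly anchored, and the construct gets credit for preventing the detachment it promotes. For other kinases and lines, the extra wells are how you find out whether the same problem applies.

1. Tally cells by reporter status and by location in the interior, at the edge or detached.
2. Compute detached/counted for everything together, for positives and for negatives.
3. Subtract the matching reporter-only value from each, one independent transfection at a time.

Reserve your within-well comparison for readouts on which the negatives from both kinds of well agree. Lead your report with the change in overall shedding, followed by the population responsible for it.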